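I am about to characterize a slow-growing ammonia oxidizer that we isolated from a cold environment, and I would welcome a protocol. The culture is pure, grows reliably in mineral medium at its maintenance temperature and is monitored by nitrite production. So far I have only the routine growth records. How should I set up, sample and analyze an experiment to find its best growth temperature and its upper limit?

Most people grow one batch at each temperature and choose the fastest, but that can overstate both values you want. Warm cultures may begin well and then deteriorate over several transfers. Use this procedure instead.

1. Inoculate triplicates for all temperatures from one active culture. Use 1 mM ammonium and a 20% inoculum taken at 600–700 µM nitrite. Measure the nitrite carried over on day zero, and include uninoculated bottles.
2. Set temperatures 2–3 °C apart around and above the maintenance temperature. Sample warm bottles roughly twice a week and cold ones every two to four weeks, adjusting as you learn their pace.
3. Obtain each bottle's rate by fitting ln(nitrite) against time in the exponential phase. Note final nitrite too. Earlier, lower plateaus with increasing temperature signal inhibition, even after a rapid start.
4. Propagate the apparent best temperature, those on either side and a maintenance control for no fewer than three passages, at identical dilution and transfer nitrite. This step matters most. Each passage allows only about 2.3 doublings, and a culture can still be slowing in the third.
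5. Graph rate against passage number. Rule out temperatures where rate or final nitrite continues to fall relative to the control. Add passages when unsure, and fit no temperature model while rates are drifting.
6. Give the fastest stable temperature as the optimum. It may also be the warmest stable one. Any upper growth limit must pass the same transfer test, with short-lived activity listed separately.

Reserve a year or more for the cold end. Check small nitrite gains against the blanks and for evaporation, and count cells before claiming growth at either extreme.

The evidence for this delayed decline comes from a single strain, so there is no standard correction to subtract. If your rates stay level across passages, your first-batch answer stands.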